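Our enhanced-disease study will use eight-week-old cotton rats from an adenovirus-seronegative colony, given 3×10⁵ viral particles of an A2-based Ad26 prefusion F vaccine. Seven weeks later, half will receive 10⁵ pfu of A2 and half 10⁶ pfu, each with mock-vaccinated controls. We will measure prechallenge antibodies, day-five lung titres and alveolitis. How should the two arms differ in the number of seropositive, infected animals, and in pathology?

Best answer: Existing immunity to the vector often raises eyebrows at so low a dose, but your seronegative colony disposes of that.

Notice that both arms confront the immune response with exactly what it was trained on, and only the quantity varies. Quantity is a poor lever when protection is nearly all-or-none. The outcome is settled by whether an individual responded, while any injury caused by the challenge itself is free to grow.

So expect almost no seropositive, infected rats in either arm. Some animals will probably fail to seroconvert and become infected, but they can't show how vaccine antibodies and replicating virus interact. Alveolitis will tend to be higher at 10⁶ pfu, in the mocks as well. Comparing only the vaccinated arms could suggest enhancement, while comparing each with its mocks could reassure you about a condition you had barely tested.

Your vaccine dose is well chosen, but it gives breakthrough only when paired with a mismatched strain. Drop the high-inoculum arm and challenge with RSV B Wash 18537 at the standard 10⁵ pfu, keeping your timing. Stay within 2×10⁵ to 6×10⁵ particles for the breakthrough groups, leaning low, and verify in a pilot that your lot seroconverts roughly three quarters of the rats. Size the study from the fraction that prove both seropositive and infected, and compare that subgroup separately with mock, prior-infection and formalin-inactivated vaccine controls.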